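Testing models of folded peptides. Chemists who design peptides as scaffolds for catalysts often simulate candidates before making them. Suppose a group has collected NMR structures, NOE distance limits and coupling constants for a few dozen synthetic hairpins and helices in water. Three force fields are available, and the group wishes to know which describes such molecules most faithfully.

It is tempting to score several runs of one peptide and apply a t-test. However, an NOE averages over many conformations, which no single run need reproduce. Moreover, agreement can vary more between molecules than between force fields, and repeating one molecule never reveals this. A sound comparison has seven steps.

1. Run every peptide as a ligand-free monomer at least three times per force field under matched conditions. Record which force field refined its reference structure, as that one may have an advantage.

2. Combine equal-length replicates before scoring. Each restraint's effective distance is R = [mean(r^−p)]^(−1/p), with r being a run's distance averaged the same way. Choose p = 3 for windows up to roughly the tumbling time and p = 6 for much longer ones.

3. Apply pseudoatom corrections once, add up max(0, R − upper limit), and divide by the total restraint count. Individual run scores serve to flag instability.

4. Examine the greatest violations. Several on one residue suggest a possible misassignment, which can outweigh the difference being sought. Apply warranted corrections throughout, and present original and corrected results.

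5. Evaluate J-couplings, backbone and native hydrogen bonds, polar and nonpolar surface area, radius of gyration, secondary structure and size-normalized RMSD against experiment, keeping structural measures per run.

6. Fit the mixed-effects model metric ~ force field + (1 | peptide/replicate), dropping replicate for combined scores. Power-transform the metric if residuals are not Gaussian. Compare maximum-likelihood fits with and without force field by likelihood ratio, then test pairs while controlling the false discovery rate.

7. Omit each peptide and replicate in turn, since one unraveling hairpin can manufacture a winner. State effect sizes and trade-offs, which may preclude any ranking.

Related force fields may differ by only hundredths of an ångström in mean violation. That expectation rests on limited evidence from short simulations of folded proteins, so extend some runs to check it for your molecules.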